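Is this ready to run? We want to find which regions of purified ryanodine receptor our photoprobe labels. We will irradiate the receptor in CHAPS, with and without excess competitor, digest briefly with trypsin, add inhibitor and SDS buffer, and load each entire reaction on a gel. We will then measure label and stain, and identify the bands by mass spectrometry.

With a protein cut up in detergent, I look for any step that keeps some pieces and discards others, because the survivors would then stand in for the whole. A nicked receptor can run at its normal position in a sucrose gradient while a heavily labeled fragment lingers near the top among other labeled proteins. Anyone analyzing just the peak would undercount that region.

Your entire reaction goes into the lane, however. A domain that falls off in the tube is loaded along with those that hold together, so its release cannot bias the map.

Go ahead as written. For each identified fragment, subtract the label-to-stain ratio with competitor from the ratio without it, and map the labeled and unlabeled fragments together.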